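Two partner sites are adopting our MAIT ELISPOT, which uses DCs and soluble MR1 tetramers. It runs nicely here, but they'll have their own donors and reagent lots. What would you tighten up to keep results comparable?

I'd tighten the tetramer dose first and give everyone the same reference cells, so you can separate site effects from donor differences.

1. Supply one lot each of 5-OP-RU and 6-FP tetramer if possible, in single-use aliquots at −80°C. Specify molarity and whether it means monomer or tetramer, since dilutions don't transfer between stocks. Dilute fresh in protein-containing medium using low-binding tubes, handling 6-FP first to avoid carryover.
2. Bridge new lots against yours with a full titration, and check endotoxin. Have each site titrate both tetramers at matched doses from about 0.01 pM with its own DCs, since 6-FP tetramer can stimulate at high doses with DCs even when silent plate-bound. Whether and where it rises may vary with cells and lot, so plot it against cocultures without tetramer. Choose a dose where 6-FP stays at background and 5-OP-RU is below the plateau, because saturation hides potency differences.
3. Ship frozen reference responders, ideally a MAIT clone, and one batch of DCs in a dry shipper. Run them on every plate.
4. Fix the DC protocol, including monocyte isolation, cytokine doses in IU/mL and harvest day. Require CD14-low, CD209-high cells with at least 80% viability, and share one tested serum lot.
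5. Standardise thawing, resting, counting, cell numbers, plates, antibodies, and incubation and development times. For donor responders, measure MAIT frequency and also report spots per MAIT cell plated, since frequency varies more than tenfold.
6. Run triplicates, with DCs alone, responders plus tetramer without DCs, cocultures without tetramer (your background), dose-matched 6-FP and PHA as controls. Aim for 50 to 250 spots in test wells, and count the raw images centrally.
7. Agree on acceptance criteria beforehand. Reasonable starting points are under 10 spots in background and 6-FP wells, replicate CVs below 20% in responding wells, and references within 30% of your established mean.

Before using study samples, have all three sites run the same three blinded samples on three days. If one site differs, have it swap in your DCs, tetramer and serum one at a time. Where lots can't be shared, normalise to the plate reference and include site in the analysis. If agreement is still poor, test their frozen cells centrally.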